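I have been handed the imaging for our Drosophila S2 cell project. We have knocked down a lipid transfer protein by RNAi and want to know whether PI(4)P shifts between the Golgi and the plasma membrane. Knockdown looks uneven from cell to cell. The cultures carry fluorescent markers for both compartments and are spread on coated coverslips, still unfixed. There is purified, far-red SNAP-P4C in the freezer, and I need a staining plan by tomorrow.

My first thought was digitonin coverslips for the Golgi and saponin coverslips for the surface. But that division comes from anti-PI(4)P antibodies, which largely miss one pool under each condition. Recombinant P4C in cold saponin labels plasma membrane, Golgi and endosomes together. With uneven knockdown, I particularly need both readings from the same cell, and splitting would throw that away. I will make one preparation and add an endosomal marker, so that I do not mistake endosomes for scattered fly Golgi stacks.

The reason the reagents differ is unsettled, so I will keep the recipe intact.

1. I will add 4% paraformaldehyde and 0.2% glutaraldehyde in PBS, warmed to 37°C, and leave it for 20 minutes at room temperature.
2. After two rinses, I will quench for 20 minutes with 50 mM ammonium chloride in PBS.
3. On ice, I will wash with cold 10 mM PIPES, 10 mM NaCl, 1 mM MgCl₂, pH 7.2.
4. Still on ice, I will stain for 45–60 minutes in that buffer with 5% BSA, 0.5% saponin and 500 nM probe.
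5. After three cold washes, I will post-fix in 2% paraformaldehyde for 10 minutes on ice and 10 at room temperature, then quench, rinse and mount.

For each cell, I will draw masks from the markers, subtract background, and divide mean Golgi intensity by mean plasma membrane intensity. That gives only a relative index, since the pools may be detected with different efficiency.

The evidence is mostly qualitative and from HeLa, so I must check it in fly cells. I will image weak GFP-P4C expressers live and again after staining, avoiding bright cells whose reporter would occupy the lipid. I will also try GSK-A1 and PI4KIIIβ-IN-10 separately, at 100 nM for 30 minutes. They should mainly lower surface and Golgi signal respectively, although their potency may differ in flies.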